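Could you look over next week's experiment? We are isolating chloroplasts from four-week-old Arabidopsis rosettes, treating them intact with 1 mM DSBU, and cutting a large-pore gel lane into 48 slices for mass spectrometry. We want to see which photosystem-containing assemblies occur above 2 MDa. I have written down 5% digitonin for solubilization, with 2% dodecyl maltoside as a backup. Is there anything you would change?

Replace both detergents with SDS. Once cross-linked, chloroplasts largely resist digitonin, and dodecyl maltoside releases mainly material below your range. The DSBU bonds will hold linked subunits together.

Keep 1 mM DSBU, extract in 1% SDS for 20 minutes at room temperature, and spin for two minutes at 20,000 × g. Run your gel with 0.1% SDS in the cathode buffer, omitting Coomassie entirely.

This has had limited testing, so check summed iBAQ and cross-link counts in the upper slices against an SDS lane without DSBU. Report all masses as apparent.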